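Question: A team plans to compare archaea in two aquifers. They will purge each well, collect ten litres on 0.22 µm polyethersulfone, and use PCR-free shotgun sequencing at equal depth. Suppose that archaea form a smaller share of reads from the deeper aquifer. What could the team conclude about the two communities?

Model answer: Primer mismatch is the familiar concern with archaea, but this method uses no amplification primers.

However, only the recovered fraction is examined. If recovery differs between groups, it can create or hide a difference. In biofilm staining, for example, treated films can withhold more dye from the solvent than controls, concealing a real increase.

Here the filtrate is the unexamined remainder. If the deeper archaea are smaller, more could escape, making them seem scarcer.

In coastal seawater, about a tenth of prokaryotes pass such filters, 9-15% for this material, and they are smaller and taxonomically different from those retained. Groundwater passage is not established by those figures, so the team can conclude only that the retained communities differ. They should count whole water and filtrate from both wells, including dim cells, then collect the filtrate's cells on 0.1 µm and sequence them. A real difference should persist when both fractions are combined in proportion to their cell counts.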